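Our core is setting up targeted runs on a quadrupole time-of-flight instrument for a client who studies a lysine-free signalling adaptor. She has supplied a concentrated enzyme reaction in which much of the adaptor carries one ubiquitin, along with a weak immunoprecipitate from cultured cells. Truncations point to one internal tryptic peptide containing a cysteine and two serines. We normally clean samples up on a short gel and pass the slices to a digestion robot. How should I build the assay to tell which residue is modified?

Switch off the robot's DTT and iodoacetamide steps, and use thiol-free loading buffer. DTT removes cysteine-linked ubiquitin, while iodoacetamide can counterfeit the remnant. With those gone, abundant thioester and oxyester peptides can outlast even boiling and overnight in-gel trypsin.

For unmodified peptide mass M, target m/z = (M + 114.0429 + 1.00728z)/z at charges two through four. All three candidates share that mass, so you need fragments falling between them, plus a negative reaction without ATP.

Evidence across proteins and instruments is sparse. Qualify yours by charging an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C, pH 7.5, then sending both through the robot.

Run the concentrated reaction next. The immunoprecipitate has little signal to spare, so denature it in SDS at room temperature. Should it come up empty despite good standards, ester loss is still possible. Consider a 3-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C, comparing it on the standards first because its diglycine recovery is unknown.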